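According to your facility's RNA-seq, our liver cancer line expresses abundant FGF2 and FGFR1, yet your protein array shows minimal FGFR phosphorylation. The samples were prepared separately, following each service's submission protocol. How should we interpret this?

The two results can both be right. Abundant transcripts don't establish receptor activation, but I'd first check whether the preparations captured different conditions.

1. The cultures may have been handled differently. RNA is usually collected from growing cells, whereas phosphoprotein protocols often include starvation or a medium change, which can remove accumulated FGF2. Overnight starvation may also lower the cells' own FGF2 levels, though some lines keep signaling without serum. Compare serum, confluence and time since the last feed for the two submissions.

2. FGF2 may not be reaching the receptor. It lacks a signal peptide and often stays largely inside cells. Blot for FGF2 and FGFR1, then assay medium and a heparin or high-salt surface wash by ELISA, since exported FGF2 mostly clings to heparan sulfate.

3. The array may have missed the signal. Basal FGFR phosphorylation is often weak and easily lost during harvest. Lyse directly on ice with fresh orthovanadate, without trypsinizing, and check by blotting for phospho-FRS2 or by FGFR1 immunoprecipitation and a phosphotyrosine blot.

The quickest way to separate these is to grow matched cultures under each submission protocol, leaving the RNA-style cultures in full-serum medium they have conditioned for about 48 hours. For each, compare vehicle, an FGFR inhibitor (100 nM infigratinib for one hour) and FGF2 (20 ng/mL for ten minutes). Add treatments directly to the existing medium, then blot for phospho-FRS2, pERK and their totals. Probe the vehicle lysates for FGF2 too, to see whether the array preparation lowers it in your line.

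An inhibitor-sensitive baseline only under the RNA conditions points to preparation. If it appears under both, the array or harvest probably missed it. If both need added FGF2 to give a signal, the receptor works but receives little endogenous stimulation. If even added FGF2 does nothing, check receptor protein and test the ligand on responsive cells.

If you find basal activity, use FGF2 neutralization and separate FGF2 and FGFR1 knockdowns to establish its source, since serum can supply activating factors and some liver lines signal through FGF19 and FGFR4. Until then, I'd report that both genes are expressed, with activation not detected under the array conditions.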